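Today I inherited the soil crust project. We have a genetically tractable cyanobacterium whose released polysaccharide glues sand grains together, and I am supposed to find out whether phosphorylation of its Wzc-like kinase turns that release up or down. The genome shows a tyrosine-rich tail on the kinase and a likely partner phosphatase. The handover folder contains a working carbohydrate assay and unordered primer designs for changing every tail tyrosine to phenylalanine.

What would those primers really give me? Phenylalanine cannot take a phosphate, but it also lacks the hydroxyl through which an unphosphorylated tail can hold the next subunit. If phosphorylation works by releasing that hold, I would build a protein that acts phosphorylated and label it the opposite. I need to change phosphorylation while keeping the tyrosines.

First, I will locate the catalytic Walker A lysine by alignment and change it to alanine. A knockout would confuse matters, since export may need the protein even when it is inactive.

Second, I will delete the phosphatase. Changing its catalytic cysteine to serine is an option, but I cannot assume the two are equivalent.

Third, I will combine the mutations, checking full segregation in all three strains. If the phosphatase acts by undoing this kinase's work, the double mutant should resemble the inactive kinase.

Then I will assay polymer per biomass alongside the parent, since I could miss an increase by eye. A rise with the dead kinase and a fall without the phosphatase means inhibition. The opposite pattern means stimulation. If both fall, I will consider cycling, but also lost protein or poor nucleotide binding.

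I also need blots for total kinase and phosphotyrosine. A faint kinase band can accompany high output. The parent's phosphatase may erase its signal, so my test of inactivation is the double mutant against the phosphatase deletion.

The primers can serve afterward for mapping residues. If those mutants disagree with the dead kinase, I will compare oligomers by size-exclusion chromatography with light scattering, including phosphatase-treated wild type because the protein may purify phosphorylated.

The reversal is known from one organism and its mechanism is inferred, so I will let my strains decide the direction. My conclusion will concern kinase activity, since other targets could contribute.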